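A heavily labelled fragment can sit near the top of a gradient while the partly digested membrane complex it came from sediments normally, possibly because detergent loosens it. If I mapped ligand binding from the main peak alone, I would undercount that region. Knowing where a carrier ought to travel doesn't tell me where my signal goes.

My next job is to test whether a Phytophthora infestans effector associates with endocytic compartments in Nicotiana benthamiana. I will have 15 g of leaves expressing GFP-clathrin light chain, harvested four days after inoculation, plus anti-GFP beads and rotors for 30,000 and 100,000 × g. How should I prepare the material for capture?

Again I must pick a fraction, and whatever travels elsewhere will go uncounted. My "main peak" would be the 100,000 × g pellet, where small coated vesicles belong. But in these leaves effectors co-purify mainly from the preceding 30,000 × g pellet, probably because clathrin lingers on larger endosomes. Unlike the shed fragment, this cargo still accompanies its bait. Discarding it could give me a false negative.

I'll homogenize without detergent, remove debris, and make the 30,000 × g pellet my primary input for the beads. I'll capture the subsequent fast pellet separately. Since both crude pellets can contain bait and effector, I'll compare eluates from equal tissue, as total effector and effector per captured bait.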